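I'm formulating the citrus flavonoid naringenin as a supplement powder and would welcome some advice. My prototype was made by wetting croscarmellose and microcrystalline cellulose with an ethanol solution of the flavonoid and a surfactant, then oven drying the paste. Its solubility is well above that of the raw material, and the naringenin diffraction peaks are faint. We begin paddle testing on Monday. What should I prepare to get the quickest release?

Make a second batch in which only the croscarmellose meets the solution, and stir the cellulose in once it is dry. Keep the ingredient ratios identical in both batches. If you remake them, a reasonable start is one part naringenin, 0.25–0.75 parts polyoxyl 40 hydrogenated castor oil and 2.5 parts croscarmellose. Use as little ethanol as possible, allow a day at 40 °C, and sieve both to 0.3–0.85 mm. Good flow may take about ten parts cellulose.

On Monday, run those two alongside a plain dry mixture at equal doses, sampling closely through the first ten minutes. Keep whichever releases fastest.

Your encouraging solubility and faint peaks do not establish how quickly naringenin leaves the granules. Cellulose that is present during drying can hinder release even when both measurements look good. With ezetimibe, that can cost about half the early release, and more surfactant does not recover it. However, drying onto cellulose can also help, as with cannabidiol on cellulose and silica. Reports conflict, and this recipe's evidence covers only ezetimibe, so your prototype could still win.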